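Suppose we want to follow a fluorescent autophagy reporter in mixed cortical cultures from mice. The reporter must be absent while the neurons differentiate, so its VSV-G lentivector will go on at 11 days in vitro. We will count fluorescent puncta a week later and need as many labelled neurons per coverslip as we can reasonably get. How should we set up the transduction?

The number of usable neurons is N × f, where N is the number alive at imaging and f is the fraction expressing the reporter. We want to raise f without lowering N or changing the puncta count per neuron.

Neurons become harder to transduce as they mature. Early delivery is ruled out here, and adding more vector consumes stock without making the cells any more receptive. The obstacle is probably the hyaluronan-rich matrix that develops around them, which suggests digesting it during delivery.

Whatever the true mechanism, hyaluronidase does raise f in rat cortical cultures. At 12 days and a multiplicity of infection of 30, expect roughly 20 extra percentage points from 30 U/mL.

The need to preserve N sets the ceiling. In rat cultures, 10–30 U/mL alone produces no detectable additional death, whereas 100 U/mL kills cells in younger cultures and 300 U/mL kills most cells. Neither the gain nor the safety margin can be assumed for mice, and a living neuron could still have altered autophagy. Each of our three quantities therefore needs measuring, which gives the procedure.

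1. Make a fresh solution of bovine testicular hyaluronidase, Type I-S.
2. At 11 days, add the usual vector dose to sister wells together with 0, 10 or 30 U/mL enzyme.
3. Leave it on for two days or more.
4. Score cell death three days after addition.
5. Seven days after addition, use a neuronal marker to count N, and calculate f as reporter-positive neurons divided by all neurons.
6. At the same time, compare puncta per labelled neuron across the three conditions.

Adopt the smallest dose that raises f usefully while N and the puncta count match the enzyme-free wells. If neither dose meets those conditions, transduce with vector alone.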